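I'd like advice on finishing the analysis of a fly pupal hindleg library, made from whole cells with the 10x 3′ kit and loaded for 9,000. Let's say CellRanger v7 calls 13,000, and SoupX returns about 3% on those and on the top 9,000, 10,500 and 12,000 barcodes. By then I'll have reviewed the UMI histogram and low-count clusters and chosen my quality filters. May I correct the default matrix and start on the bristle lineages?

RNA released during dissociation ends up in droplets alongside intact cells, and SoupX estimates its share among the barcodes called as cells. In some pupal leg libraries, surplus low-UMI calls raise that figure, which then falls when they are excluded. Yours holds at about 3% across the cutoffs, so the additional calls are not inflating it, and it is an ordinary value for whole cells.

Go ahead with the default matrix. Run `adjustCounts` at that estimate, apply the filters you have chosen, and begin the lineage analysis.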